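Skimming, I might think that an RNA-crosslinking probe with its capture tag already attached must find targets better, since it avoids a wasteful coupling step. In fact it can bury the target among irrelevant RNAs, probably through weak binding by tag or linker. A small handle, tagged afterwards, is more selective. A convenient accessory can change which partners a molecule meets.

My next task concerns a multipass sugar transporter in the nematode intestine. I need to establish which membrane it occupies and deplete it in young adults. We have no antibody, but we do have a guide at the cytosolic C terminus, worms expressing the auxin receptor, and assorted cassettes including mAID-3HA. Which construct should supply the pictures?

An all-purpose degron allele would be my pretagged probe, with sorting proteins as the partners at risk. I might see internal puncta and overlook the membrane that matters. For worms that's only a suspicion, but in one parasite transporter mAID-3HA shifts most of the signal to the wrong compartment, with normal growth, at a terminus that takes small tags well. Healthy worms therefore wouldn't reassure me.

I can't couple this degron on after delivery, so I'll divide the work between two alleles. One gets just 3HA and provides the location. The other gets mAID-3HA, using identical arms, linker and untranslated region. I'll image both without auxin against endoplasmic reticulum and Golgi markers, taking long exposures for any faint, correctly delivered pool. Then I'll deplete with the degron allele, requiring normal untreated worms, efficient degradation and degron-free rescue if its pattern differs.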